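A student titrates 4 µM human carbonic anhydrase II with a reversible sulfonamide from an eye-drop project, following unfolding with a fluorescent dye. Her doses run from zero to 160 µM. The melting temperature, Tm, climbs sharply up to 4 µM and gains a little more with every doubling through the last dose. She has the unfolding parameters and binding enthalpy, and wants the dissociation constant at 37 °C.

**What is the standard analysis, and when does it mislead?**

One fits all doses to an equilibrium ligand-depletion model. This understates affinity when a picomolar binder's Tm flattens at 1:1, possibly through slow dissociation. Such curves need anchoring at the first saturated point and checking at another pH.

**Does her curve have that problem?**

It does not. Her Tm keeps climbing through forty equivalents, as equilibrium predicts.

**How should she proceed?**

She should fix the unfolding parameters and binding enthalpy, fit the entire curve, and report Kd at 37 °C.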